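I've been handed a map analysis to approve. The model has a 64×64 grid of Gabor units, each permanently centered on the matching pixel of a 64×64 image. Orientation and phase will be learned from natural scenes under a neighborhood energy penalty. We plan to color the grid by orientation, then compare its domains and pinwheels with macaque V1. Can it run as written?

This reads a model's array as a piece of cortex, so I should ask whether array position can come apart from visual position. When it can, grouping similar units may produce order that exists only on the array. Topographic ICA has that freedom: filters learn their locations, and separate clusters end up overlapping in the image, leaving orientations mixed there.

Our units can't move. Each center is its grid coordinate, and learning changes only orientation and phase. Replotting the units in visual space would give me exactly the same picture, so any domain I find belongs to both.

The plan can run. I'll color the grid cyclically over 180°, measure domain spacing, and count pinwheels per squared spacing for the macaque comparison.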